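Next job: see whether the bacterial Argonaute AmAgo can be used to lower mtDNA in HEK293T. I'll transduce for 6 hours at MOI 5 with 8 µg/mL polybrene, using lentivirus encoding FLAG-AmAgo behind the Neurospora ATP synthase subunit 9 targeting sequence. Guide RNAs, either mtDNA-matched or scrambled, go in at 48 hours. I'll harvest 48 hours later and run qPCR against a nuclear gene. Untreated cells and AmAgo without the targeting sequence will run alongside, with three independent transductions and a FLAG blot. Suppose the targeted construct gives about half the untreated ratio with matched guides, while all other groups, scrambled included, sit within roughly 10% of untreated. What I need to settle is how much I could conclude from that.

Consider what your cells go through: six hours of virus and polybrene, two days of accumulating a foreign protein in their mitochondria, and then a transfection. Heavy import could strain the mitochondria and lower mtDNA without any cutting. To explain your result, though, that burden would have to halve copy number, and cells with targeted AmAgo and scrambled guides experience all of it while staying within about 10% of untreated. General toxicity is therefore far too small. Likewise, untargeted AmAgo with matched guides shows that those RNAs do not cause the drop on their own.

Over the next two days, the cells keep dividing and must replicate their mtDNA to keep pace. Guide-loaded AmAgo could cut the DNA and trigger its degradation, but it could also bind and obstruct replication, letting growth dilute the genomes. With roughly two doublings available, obstruction could be enough to give a halving. That leaves the mechanism open, although either route is real depletion.

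At harvest, a genome cut within your amplicon could read as absent while the rest of it remains. Broken mtDNA is generally cleared within hours, so such remnants are unlikely to account for a twofold change at 48 hours. If your amplicon spans a guide site, a distant primer pair on the same DNA would check this easily.

You could conclude that AmAgo lowers mtDNA per nuclear genome by about half in HEK293T under these conditions, and that the effect requires both mitochondrial targeting and matched guides. That answers your practical question with a yes. The figure is a population average at one time point, so it does not establish uniform or lasting depletion, or reduced respiration. Cleavage is the likeliest mechanism, and you would need a catalytically inactive AmAgo comparison only if you want to claim that specifically.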